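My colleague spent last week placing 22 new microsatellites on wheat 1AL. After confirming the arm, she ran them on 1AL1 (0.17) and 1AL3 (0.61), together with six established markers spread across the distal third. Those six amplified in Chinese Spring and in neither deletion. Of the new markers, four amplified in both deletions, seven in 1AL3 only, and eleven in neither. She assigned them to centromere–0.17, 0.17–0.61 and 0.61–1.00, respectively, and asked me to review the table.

Her assignments stand. A band misleads when a line keeps part of its supposedly deleted segment, because PCR detects the sequence wherever it lies. That is the concern with 1AL6, which retains some distal markers despite its nominal break at 0.56. She used 1AL1 and 1AL3, however, and their losses nest: every marker missing from the longer 1AL3 arm is also missing from 1AL1, and all six distal controls are gone from both. Reading presence as proximal and absence as distal is right for these lines, and I approved the table unchanged.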